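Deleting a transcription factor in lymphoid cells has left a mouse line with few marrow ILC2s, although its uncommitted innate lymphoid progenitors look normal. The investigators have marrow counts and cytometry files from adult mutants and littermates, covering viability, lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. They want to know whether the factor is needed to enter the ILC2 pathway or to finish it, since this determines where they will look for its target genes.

Such files are snapshots of cells changing their surface markers in succession. Progenitors gain IL17RB while α4β7 declines, then lose PD-1, then acquire ST2. Only afterwards does IL18Rα disappear. Cells stalled just before maturity therefore sit mostly outside an α4β7⁺ or IL18Rα-low gate, and either gate can make a late block look like failed entry.

To locate the defect, reanalyse live Lin⁻ CD127⁺ CD135⁻ singlets across the whole α4β7 range. Within ST2⁻ IL18Rα⁺ cells, count PD-1⁺ IL17RB⁻ progenitors, double-positive early precursors and PD-1⁻ IL17RB⁺ late precursors. Count ST2⁺ ILC2s separately. Multiply each population's share of live singlets by that animal's viable marrow count, then compare genotypes.

Accumulating late precursors with scarce ILC2s point to failed completion. Depletion of both committed stages suggests an earlier defect, though poor survival could look similar.

The stage order is not firmly established, and a mutation can alter the markers themselves. Sort and culture the affected fraction beside its littermate counterpart before choosing a stage for the gene search.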